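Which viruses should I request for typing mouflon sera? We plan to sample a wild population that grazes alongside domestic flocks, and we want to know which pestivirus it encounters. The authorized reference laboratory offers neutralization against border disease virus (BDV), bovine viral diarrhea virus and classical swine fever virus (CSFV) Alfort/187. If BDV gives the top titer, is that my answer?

Pestivirus antibodies cross-react, so something can top your panel even when the real culprit is missing. Antibodies to the Italian ovine pestivirus generally favor BDV over genotype 1 CSFV (your Alfort/187), yet neutralize genotype 2 far more strongly. That holds in pregnant domestic ewes about six weeks after experimental infection, and applying it to mouflon is an extrapolation.

Request genotype 2 Catalonia01 up front anyway, preferably with the ovine virus. If either clearly dominates the endpoint titers, suspect a CSFV-related infection. The panel can't reliably exclude CSFV itself, so involve your veterinary authority.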